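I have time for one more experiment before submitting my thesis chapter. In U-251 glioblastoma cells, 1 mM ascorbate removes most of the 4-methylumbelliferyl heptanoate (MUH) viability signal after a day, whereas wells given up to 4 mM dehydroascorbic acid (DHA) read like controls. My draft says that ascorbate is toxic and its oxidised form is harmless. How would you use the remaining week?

Spend it testing the word "harmless". MUH measures the well's total esterase activity, and that can look normal after DHA even when cell protein is down by as much as half. Its response to ascorbate offers no assurance about DHA. The evidence for this gap is limited, so measure it in your own cells.

1. Repeat both dose series on separate 24-hour and 48-hour plates, seeding within the assays' linear ranges. Image parallel wells for counts, starting before treatment.
2. Take your MUH reading, immediately wash twice in cold PBS, and fix with 10% trichloroacetic acid for 30 minutes at 4 °C.
3. After four water rinses and drying, stain for 10–30 minutes with 0.4% sulforhodamine B (SRB) in 1% acetic acid.
4. Rinse in 1% acetic acid, dry, dissolve in 10 mM Tris base, and read absorbance at 520 nm minus 620 nm.
5. Plot both assays as 100 × (treated − blank) / (untreated − blank).

Should SRB and counts fall with DHA, rewrite the chapter to call it active but weaker than ascorbate. Add a dead-cell stain if you want to claim that it kills.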